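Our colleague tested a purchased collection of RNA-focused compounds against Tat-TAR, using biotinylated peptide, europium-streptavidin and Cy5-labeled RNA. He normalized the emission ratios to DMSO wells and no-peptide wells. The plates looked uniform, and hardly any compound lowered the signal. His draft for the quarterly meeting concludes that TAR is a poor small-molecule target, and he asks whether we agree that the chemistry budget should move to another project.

It is customary to read clean plates with few hits as a verdict on the target, but that assumes an inhibitor could have lowered the signal. With Tat-TAR, streptavidin detection can stay bright even under a huge excess of competitor. His no-peptide wells show only that the signal needs peptide.

The budget decision should wait. He should first titrate unlabeled wild-type partners into the exact screening mixture, with unlabeled mutants as negative controls. He should also substitute labeled bulge-deleted RNA and tagged arginine-substituted peptide. If competition is poor or the mutants stay bright, the screen says little about TAR.

In that case, he should rebuild with FLAG-tagged peptide, europium anti-FLAG and a short Cy5 hairpin, since simply moving the biotin is unlikely to help. The dimmer assay must pass the same checks and reach Z′ above 0.5 against competitor-treated wells before he rescreens.

Streptavidin may behave differently with his linker and buffer. If his original format passes, the low hit rate stands for this collection.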